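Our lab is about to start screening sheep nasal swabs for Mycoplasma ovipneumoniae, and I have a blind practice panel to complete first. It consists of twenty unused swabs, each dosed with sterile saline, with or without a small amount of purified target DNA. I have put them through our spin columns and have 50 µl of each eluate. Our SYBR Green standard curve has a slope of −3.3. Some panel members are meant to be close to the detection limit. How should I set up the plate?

Load the eluates undiluted, at your usual template volume. Swabs taken from a sheep's nose can behave badly because they bring mucus, debris and abundant host DNA, and their extracts may remain inhibitory after the column. With that material, a 1:10 dilution can uncover positives that neat DNA misses.

Your swabs have never been in an animal. They held only saline and purified DNA, so that source of inhibition is absent. Tenfold dilution would simply add about 3.3 cycles and could push the weakest panel members below detection.

Run each eluate in duplicate alongside your standards, an extraction blank and no-template controls. Confirm that the blanks are clean and that the standards behave as before. Call a sample positive when it amplifies with a melt peak matching the positive control. If duplicates disagree, repeat them undiluted, since a few copies will not distribute evenly between wells. Read any requested quantities from the standard curve, and submit those results as usual.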